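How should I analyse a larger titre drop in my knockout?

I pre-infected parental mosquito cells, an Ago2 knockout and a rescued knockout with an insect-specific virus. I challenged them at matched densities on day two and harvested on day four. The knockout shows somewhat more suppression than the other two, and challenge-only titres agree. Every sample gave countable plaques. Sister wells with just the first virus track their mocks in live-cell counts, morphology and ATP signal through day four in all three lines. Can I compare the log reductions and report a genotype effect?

Yes, provided the difference holds across independent repeats. Extra suppression in an Ago2 knockout is suspect when the first virus makes that line sick. Cells lacking RNA interference can deteriorate after challenge and yield very little virus, which leaves the gene's role unreadable. Your sister wells show that all three lines stayed healthy for the whole experiment, so you can use the ordinary comparison.

1. Work out log10(challenge-only titre / pre-infected titre) separately for each line in each experiment. Using the line's own control allows for small differences in how well it supports the challenger. Since all your plaques were countable, you have no values at the detection limit to handle.

2. Compare these scores in a model with cell line as a factor and experiment as a block. Estimate knockout minus parent and knockout minus rescue, with confidence intervals adjusted for the two comparisons. Treat separately performed infections as your replicates.

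3. Look at whether the rescue returns to the parental level. If it does, that supports attributing the change to Ago2 and makes a peculiarity of the clone less likely.

4. Convert your existing ATP readings to 100 × infected signal / mock signal within each line. Put them in the panel next to the suppression scores, with the counts and representative images, so a reviewer can see the condition of the cells.

5. Describe the result at the level you measured it. If the intervals support a difference, say that Ago2 loss increased exclusion without a detectable loss of viability through day four. Clear exclusion in these healthy knockout cells also means that Ago2 is not required for it under your conditions.

The comparison does not tell you why suppression increased. The first virus might simply be more abundant in the knockout, for example. That is a question for follow-up work, and you can report the genotype effect now.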